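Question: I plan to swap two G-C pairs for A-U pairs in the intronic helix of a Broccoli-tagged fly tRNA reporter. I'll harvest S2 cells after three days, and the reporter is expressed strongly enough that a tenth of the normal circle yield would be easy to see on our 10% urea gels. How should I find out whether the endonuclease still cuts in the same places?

Best answer: Most people would worry about a weakened helix leaving too little product, but you have signal to spare.

The harder problem is that your edit stays in the molecule you'll measure. A gel reports length only when the things compared have similar shapes and chemistry, and changing the sequence may alter either. Your new pairs sit within a closed RNA that urea may not fully unfold, so a lagging band could persuade you that a cut had moved when it hadn't.

These circles can run reproducibly slower after a few substitutions while keeping the same junction, and even wild type can form a doublet. Folding or base modification is probably responsible. So read the junction directly. Reverse transcribe both RNAs, amplify with outward-facing primers, and sequence several clones of each. Align them to their own precursors: extra exon bases or missing intron bases indicate changed boundaries. Until then, describe any lag as slower migration of undetermined cause.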